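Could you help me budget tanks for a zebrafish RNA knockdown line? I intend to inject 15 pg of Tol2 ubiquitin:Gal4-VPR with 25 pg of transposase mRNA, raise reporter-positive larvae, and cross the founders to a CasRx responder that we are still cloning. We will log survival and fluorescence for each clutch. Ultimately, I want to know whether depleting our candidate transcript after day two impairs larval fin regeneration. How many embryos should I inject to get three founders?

Replace the driver with heat-shock QF-VPR before you book any tanks, and clone CasRx under QUAS. Your present mix is likely to leave almost nothing alive by day five, so scaling it up will not deliver useful founders. Attached to the same VPR domain, Gal4's DNA-binding domain is much more toxic than QF's.

The promoter matters too. Although most embryos tolerate ubiquitous QF-VPR at your dose, founders are hard to obtain, and a line that does emerge may be too weak for CasRx knockdown. Normal regeneration could then mislead you into dismissing your gene.

Try 1, 3, 7.5 and 15 pg with transposase, including transposase-only and frameshifted-driver controls. Begin with one-hour shocks at 37°C from day two, and score health and brightness through day five. Divide the number of larvae you want to raise by the healthy, positive fraction, allowing extra for rearing losses and incomplete germline transmission.

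In each founder's offspring, confirm reporter brightness and transcript depletion before cutting fins. Compare regeneration with that of equally heat-shocked siblings lacking the driver.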